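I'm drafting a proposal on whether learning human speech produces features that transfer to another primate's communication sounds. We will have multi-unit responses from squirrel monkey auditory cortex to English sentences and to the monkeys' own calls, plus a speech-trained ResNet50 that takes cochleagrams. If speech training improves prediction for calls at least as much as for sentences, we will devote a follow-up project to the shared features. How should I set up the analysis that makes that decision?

Your decision compares two training gains, so it depends on the untrained network you subtract. In this model and species, a control made by shuffling trained weights predicts worse than a re-initialized one, and the penalty is much larger for calls. It could make speech training appear to transfer especially well when the control is simply poor on those sounds. Because the penalty differs between stimuli, it will not cancel in your comparison. Its cause remains uncertain, as does its extension to other architectures.

1. Create the same ResNet50 with default initialization. Skip the checkpoint entirely, so that no learned weights, biases or normalization statistics get in. To be safe, repeat this with several seeds.
2. Pass both sound sets through the trained and new networks with identical fixed preprocessing, and extract the same layers.
3. Align the activations with the binned spikes. Fit time-lagged ridge regressions with the same folds, lags and penalty search, and score held-out sounds.
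4. Fit that readout to a cochleagram with 211 filters covering 50 to 8000 Hz and 87.5% overlap, downsampled to 20 Hz. Report it with the network scores. If you substitute a mel spectrogram, log-scale its amplitudes, or the baseline will be much too weak.
5. Look at the early untrained layers, which often roughly match the cochleagram. Falling below it does not by itself indicate a faulty control. If they fall far below a regression on the network's own input, inspect preprocessing, activations and regularization.
6. For each layer and sound set, compute the gain as the trained score minus the average re-initialized score.
7. Subtract the sentence gain from the call gain, and show the variation across seeds and recording sites.

Commit to the follow-up if the call gain, measured against the re-initialized networks, is reliably positive and meets your criterion of matching the sentence gain.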